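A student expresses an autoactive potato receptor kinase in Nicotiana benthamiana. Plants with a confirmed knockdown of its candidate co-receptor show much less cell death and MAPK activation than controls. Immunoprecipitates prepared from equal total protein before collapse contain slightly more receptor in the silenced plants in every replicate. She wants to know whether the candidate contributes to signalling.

**1. When would a weaker response after co-receptor silencing be hard to interpret?**

It would be ambiguous if silencing also reduced the amount of receptor, as BAK1/SERK3 silencing does with SOBIR1. Receptor shortage and failed signalling would then look alike. Separating them would call for dominant-negative co-receptor variants and measurements of phosphorylation per unit of receptor.

**2. Does that difficulty arise here?**

It does not. Her silenced plants contain slightly more receptor, measured from equal input before the tissue died. They respond less despite having at least as much receptor, so the usual interpretation of the knockdown holds.

**3. How should she finish, and what can she claim?**

She should compare cell death scores and loading-normalised MAPK signals between the groups, treating plants as replicates, and show the receptor blot alongside. She can conclude that the candidate contributes to signalling, with the routine check that related genes were not also silenced. The result does not show that it phosphorylates the receptor directly.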